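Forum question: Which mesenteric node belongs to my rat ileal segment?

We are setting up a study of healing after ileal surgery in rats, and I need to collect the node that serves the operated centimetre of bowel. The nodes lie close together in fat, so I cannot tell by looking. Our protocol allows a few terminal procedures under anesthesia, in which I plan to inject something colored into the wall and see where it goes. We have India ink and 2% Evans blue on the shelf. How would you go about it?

Best answer: Get black Chinese calligraphy ink before you book any animals, because the tracer matters more than anything else here. In the mouse intestinal subserosa, it stays near the injection and reaches the draining node within seconds. The AMI brand is known to work.

Both of your bottles can mislead. In mice, India ink makes a neat deposit without visible drainage, as does graphite suspension, so a correct injection looks like a failure. Evans blue and Chicago blue at 2% drain within minutes, but spread along the gut, lymphatics and nodes until the segment seems to drain more widely than it does. Nobody should assume that two inks behave alike because both contain carbon. Particle size, aggregation or binder might account for the difference, but that is untested.

This ranking is qualitative and rests on one brand of each ink in mice, so you need to check it in rats.

1. Pilot the ink, as supplied, in the ileum of an anesthetized rat. Accept it if the deposit stays compact and a lymphatic and node darken within a minute.
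2. For mapping, expose your segment and the node chain together, and start recording before you inject.
3. Slide a 29G needle in horizontally, bevel up, and deliver 10 µl. That is the mouse volume, so treat it as a starting point.
4. Look for a small subserosal pocket, which shows that you avoided the lumen.
5. Follow the black vessel to its node and photograph it at one minute.
6. If good pockets never drain, try another ink before questioning your technique.

To confirm the assignment, inject fluorescent antigen at the same site in separate animals and run flow cytometry after 24 hours. Labeled dendritic cells should be confined to the mapped nodes. Process each node alone, since pooling dilutes the signal.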